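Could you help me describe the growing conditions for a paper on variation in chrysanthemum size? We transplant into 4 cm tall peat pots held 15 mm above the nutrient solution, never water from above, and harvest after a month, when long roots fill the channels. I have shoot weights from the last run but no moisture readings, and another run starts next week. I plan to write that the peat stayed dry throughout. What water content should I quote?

Please hold off on calling it dry. Just three wet roots clinging together can wick solution across your gap and keep peat above 70% water by volume. A pot might drop below 30% before its roots cross and be nearly saturated later. Your long roots make that plausible, but the evidence is sparse and does not show that every pot gets wet. Use the next run to find out.

1. Inspect roots in place, because raising a pot can stick them together. Score each as having no roots in solution, separate roots or an unbroken wet bundle.
2. Sample every class present shortly after transplanting and again once established. Do not guess a value for separate roots.
3. Oven dry the samples and calculate 100 × grams lost / pot volume in cubic centimetres.
4. Tease apart a few bundles and see whether those pots dry relative to untouched ones.

In the paper, give each class's frequency and moisture, and say whether roots formed a capillary connection. Compare shoot weights by class too, since sodden peat holds little air, although compaction could also explain differences.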